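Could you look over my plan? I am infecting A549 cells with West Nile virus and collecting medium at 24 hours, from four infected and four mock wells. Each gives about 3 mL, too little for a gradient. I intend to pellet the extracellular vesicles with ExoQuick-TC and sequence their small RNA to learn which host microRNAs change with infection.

ExoQuick also collects virions, whose RNA wastes reads and may include host sequences you cannot filter out. Fortunately, heat opens virions more readily than vesicles. Clarify the medium, add RNase A to 1 U/mL without detergent, then incubate at 56°C for 1 hour. Spin at 3,000 × g for 15 minutes at 4°C, precipitate the supernatant, and lyse in strong denaturant. Keep the RNase, because heating alone removes infectivity but leaves viral RNA traces. Treat mocks identically. Some cargo may be lost, so first check host RNA recovery, viral RNA and infectivity on spare medium.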